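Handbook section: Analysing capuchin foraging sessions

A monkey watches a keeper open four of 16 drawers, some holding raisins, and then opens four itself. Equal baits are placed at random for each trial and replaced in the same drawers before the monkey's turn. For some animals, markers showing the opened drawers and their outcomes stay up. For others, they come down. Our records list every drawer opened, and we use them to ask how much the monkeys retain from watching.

The customary analysis compares mean errors and calls the difference forgetting. But removing the markers may lead a few animals to repeat everything the keeper did, empty drawers included. They would score badly while remembering every location. Some adult humans do this despite practice and good comprehension. That evidence is narrow, so check whether it holds in our animals.

1. Give both conditions the same mix of demonstrations, from zero to four raisins found. Poor demonstrations expose copying best.

2. Tally demonstrated baited drawers skipped (M) and demonstrated empty drawers reopened (F). Plot both rates for each monkey, because means conceal subgroups.

3. Mark trials matching all four drawers, except after fully successful demonstrations. Also mark trials avoiding all four, except after wholly unsuccessful ones. In those excepted cases, the pattern is the best choice.

4. Classify an animal as a copier or avoider if it shows that pattern on at least half its eligible trials, and compare prevalence between conditions. This step matters most, since a few animals can create most of the gap. Inspect the distribution and try other cutoffs.

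5. Check against luck. With N drawers, k picks and h demonstrated baits, recalling only the baits and guessing the rest gives an exact match with probability 1/C(N−h, k−h), where C counts combinations. With two baits shown, ours is 1/91.

6. Plot errors against the keeper's success. Copying errors vanish after perfect demonstrations, whereas forgotten baits still cause omissions.

7. Compute expected raisins lost as (1−p)M + pF, where p is the chance that an undemonstrated drawer is baited. Report the condition gap with and without habitual copiers. If it largely disappears without them, it points to that subgroup. Treat this split as descriptive, since the condition affects who copies.

Choices cannot tell us why an animal copies, so test memory for locations and outcomes separately before offering an explanation.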